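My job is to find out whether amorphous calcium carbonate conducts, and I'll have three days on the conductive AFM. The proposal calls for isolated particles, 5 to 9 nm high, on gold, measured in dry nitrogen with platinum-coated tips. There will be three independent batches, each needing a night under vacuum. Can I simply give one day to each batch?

All three days would then use the same very narrow electrode spacing. An error built into the arrangement comes back with every repeat, so agreement among batches couldn't tell me whether current went through the material or got across some other way.

I'd have thought 9 nm safely beyond tunnelling, and it is. However, tip–substrate leakage can look like conduction up to some 20 nm, and its cause is unsettled. I could finish with three matching false positives. Other groups' experience is mixed, and our limit may be much lower, so finding it comes first.

Day one goes to bare substrate and to vaterite and gold reference particles, dried and measured like the samples and spanning all their heights. I'll plot slope near zero bias against contact height, and mark where vaterite drops to noise while gold holds up. Days two and three go to sample points above that mark. In case no isolated particles qualify, I'll prepare smooth, continuous pieces around 100 nm thick beforehand, avoiding loose piles, whose poor contacts can hide conduction. Current through those would support, though not prove, conduction in single particles.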